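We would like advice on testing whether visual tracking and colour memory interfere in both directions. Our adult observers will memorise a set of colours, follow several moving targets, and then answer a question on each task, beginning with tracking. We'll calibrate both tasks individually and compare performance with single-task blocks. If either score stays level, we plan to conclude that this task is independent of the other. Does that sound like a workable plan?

Change the trial structure first. Your sequence impairs memory but often leaves tracking level, even after calibration, so a level score would be weak evidence of independence.

Present the colours and the tracking targets at the same time. After the motion, show the two probes simultaneously, and only then select one question at random. Compare each task with its own baseline, using identical displays. Expect both to fall by roughly 10 to 20 percentage points. That would not establish a common store, so report it as mutual interference.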